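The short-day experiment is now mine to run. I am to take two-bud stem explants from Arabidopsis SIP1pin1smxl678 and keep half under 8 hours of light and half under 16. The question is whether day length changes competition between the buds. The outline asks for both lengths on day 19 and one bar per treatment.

Two bars will not be enough. In this line, one bud often dominates, stops, and is followed by the other. My score would be the relative growth index, the longer length over the sum. An imaginary pair at 27 and 3 mm scores 0.9, but if the small bud later reaches 27 mm while the leader rests, I get 0.5.

So I need both lengths daily for all 19 days. I will plot top against bottom for each explant and connect the dates. A diagonal means joint growth, hugging an axis means dominance, and an elbow from an axis toward the diagonal means a handover.

I will score only explants in which a bud exceeds 2.5 mm/day, and list the percentage that qualify.

The leader probably inhibits the waiting bud, although such a slow line could look sequential with independent buds. Either way, the last reading loses the order. If there are no elbows, I will keep the bars. If there are, the paths go beside them, and I will not describe a low bar as weak competition.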